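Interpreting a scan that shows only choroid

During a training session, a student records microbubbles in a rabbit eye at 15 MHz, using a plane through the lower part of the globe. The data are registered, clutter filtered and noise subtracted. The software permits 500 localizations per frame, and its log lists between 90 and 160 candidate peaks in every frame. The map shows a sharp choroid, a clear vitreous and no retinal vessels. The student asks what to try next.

A faint layer can disappear when frames fill their detection quota, probably because brighter bubbles and artifacts displace its weak echoes. Here, however, the busiest frame offered 160 candidates for 500 places. Nothing was turned away, and removing the quota would reproduce the same map. Ordinary troubleshooting is the right course.

Begin with anatomy. Rabbit retinal vessels run in a horizontal band extending from the optic disc, which lies in the upper part of the fundus. A low plane can miss them while still crossing abundant choroid. Find the optic nerve head on the B-mode image, align the probe with the band, and record again with the same processing.

If vessels still fail to appear, review the filters. A temporal high-pass suppresses axial speeds below sound speed × cutoff / (2 × transmit frequency), or about 2.5 mm/s for 50 Hz with this probe. Then consider sensitivity and actual perfusion. The present scan should be labeled as showing no reconstructed retinal vessels in this plane with these settings.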